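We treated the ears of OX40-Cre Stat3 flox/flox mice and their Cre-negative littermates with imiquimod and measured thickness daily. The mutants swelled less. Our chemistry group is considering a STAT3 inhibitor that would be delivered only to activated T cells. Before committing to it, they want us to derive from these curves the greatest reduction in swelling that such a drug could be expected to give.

Start from where deletion happens. OX40-Cre recombines in T cells and extensively in healthy epidermis and hair follicles. Therefore:

Mutant minus littermate = T cell effect + keratinocyte effect + their interaction.

One difference cannot determine three terms. Eliminate the last two by giving irradiated Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive Stat3 wild-type marrow. Confirm chimerism after eight to twelve weeks, apply imiquimod, and base the forecast on that difference, checking with purified T cell transfers. Epidermal recombination also predicts a strong deleted band in ear biopsies without any germline deletion.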